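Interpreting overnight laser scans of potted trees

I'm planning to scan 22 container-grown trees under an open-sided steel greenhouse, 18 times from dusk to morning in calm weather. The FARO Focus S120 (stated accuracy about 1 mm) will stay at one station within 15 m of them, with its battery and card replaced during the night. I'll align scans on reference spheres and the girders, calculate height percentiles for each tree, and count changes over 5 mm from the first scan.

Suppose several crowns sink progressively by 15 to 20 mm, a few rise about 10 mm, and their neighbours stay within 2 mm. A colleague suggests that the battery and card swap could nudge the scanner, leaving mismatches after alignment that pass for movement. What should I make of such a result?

You should read it as real crown movement, downward in some trees and upward in others.

A nudge during the swap would shift or tilt the whole point cloud as one rigid body, which is exactly what alignment on spheres and girders removes. What remains should be roughly a millimetre or two at this range. To mimic a 15 to 20 mm drop, the mismatch would have to be about ten times that, and it would be obvious on the references themselves.

The pattern is also wrong for a bump. That would appear as a single step between the scans on either side of the swap, and would displace adjacent trees by similar amounts. Your crowns sink progressively over many scans, while others rise and their neighbours hold within 2 mm. Those stationary neighbours show how small the error is at the very places you are measuring.

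Changes of 10 to 20 mm are five to ten times that level and comfortably above your 5 mm threshold, so report them as overnight movements of the trees.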